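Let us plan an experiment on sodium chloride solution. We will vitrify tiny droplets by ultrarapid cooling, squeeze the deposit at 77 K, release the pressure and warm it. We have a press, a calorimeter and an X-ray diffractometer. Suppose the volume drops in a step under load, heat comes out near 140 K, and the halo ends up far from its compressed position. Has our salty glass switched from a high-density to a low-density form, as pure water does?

Water's two amorphous forms each have their own glass transition, and that is the evidence we need. Hyperquenched 5.8 mol % LiCl gives all three of our signs while apparently just relaxing. That mimicry isn't established for sodium chloride, and labs' results differ, so test your sample. Pressure-anneal it and pure water identically, then compare first heating scans, seeking a separate transition near 120 K. A large 140 K step on rescanning won't decide it. Follow the halo during warming too. If only water shows the lower transition and your halo drifts smoothly, report probable relaxation.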